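A yeast killing assay is meant to tell you whether an enzyme cuts DNA. But cut near a dispensable chromosome end in fission yeast, and the cells can acquire a new end and live. Your excellent enzyme looks inactive.

Kidney chips are meant to reveal injury through a marker released into their outflow. Yet some compounds kill cells without raising it, possibly by hindering its release. Each assay waits for a consequence that needn't follow.

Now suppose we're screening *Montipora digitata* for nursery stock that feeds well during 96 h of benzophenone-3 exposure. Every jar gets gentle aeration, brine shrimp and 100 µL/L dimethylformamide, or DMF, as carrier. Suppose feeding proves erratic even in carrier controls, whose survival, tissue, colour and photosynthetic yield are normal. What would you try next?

Before changing the shrimp, ask why we think those controls are well. We've checked four consequences, and distress needn't produce any. Like the living yeast, a brown coral may be affected, and we could discard good stock.

Indeed, DMF can make this species eject its digestive filaments below the usual 100 µL/L limit, while those four measures miss fifteen times as much. Nobody knows why, and a link to feeding is only a suspicion. So repeat without solvent: stir excess compound in seawater for 48 hours, settle for one, and dilute the central 80%. Keep a DMF-only group beside seawater controls, and compare feeding and filament ejection.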